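A tool aimed at a whole population often misses part of it, and the missed part distorts the answer. Take tracing in young mouse cortex. Small injections fail to label the earliest-born neurons, so if you put every unlabelled cell into a different projection class, you can get the birth order backwards.

Or take fibroblasts shortly after a heart attack. A fluorescent activation reporter is still dark in most activated cells, probably because it trails the real protein, and comparing bright with dark understates their differences. In each case, coverage was assumed.

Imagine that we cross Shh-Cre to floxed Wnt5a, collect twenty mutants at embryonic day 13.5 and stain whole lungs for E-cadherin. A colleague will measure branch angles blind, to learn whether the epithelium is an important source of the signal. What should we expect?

We too are presuming complete reach, and leftovers pull a comparison towards no effect. Cre stands where the tracer and reporter stood. Its leftovers, though, can actively cover for deleted neighbours by secreting Wnt5a, so we could see normal lungs and wrongly dismiss the epithelium.

Indeed, this early driver can show nothing while later Sox9-Cre disturbs branching in most mutants by that day. Inefficient deletion is probably responsible, but the picture across labs is mixed, so we must check. Measure floxed-exon loss in epithelial cells as they branch. Then try Sox9-Cre with Cre-only controls, excluding a contribution from cartilage precursors, and report the fraction of embryos affected. Before near-complete loss is demonstrated, say that this genotype showed no defect at this stage, and leave the gene's necessity open.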